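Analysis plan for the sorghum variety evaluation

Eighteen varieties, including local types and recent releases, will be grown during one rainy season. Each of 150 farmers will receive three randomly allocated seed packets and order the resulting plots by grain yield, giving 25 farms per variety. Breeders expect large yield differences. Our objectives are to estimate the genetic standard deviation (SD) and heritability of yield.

Replication will be reviewed before seed is packed. Roughly 30 farms per variety generally suffice below a genetic-to-residual SD ratio of two, whereas higher ratios may demand over 100. With too few, near-certain winners and losers are estimated so imprecisely that weighting effectively discards them, biasing genetic SD downward. Because these thresholds are provisional, we will simulate the full analysis at ratios from one to four, record bias and failed fits, and recruit accordingly.

Variety means m will come from a Thurstonian model with normal errors, unit residual variance and a zero reference mean. Using the inverse observed information, we will choose quasi-variances q to minimize Σ[log(qi + qj) − log Var(mi − mj)]² over pairs. A REML fit of m, with an intercept, random varieties and weights 1/q, will estimate genetic variance Vg. Heritability will be 1 − v/(2Vg), where v averages the prediction error variances of pairwise differences.

If q explodes at extreme means, or any variety always finishes first or last, we will retain every variety and either extend replication or publish only the order.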